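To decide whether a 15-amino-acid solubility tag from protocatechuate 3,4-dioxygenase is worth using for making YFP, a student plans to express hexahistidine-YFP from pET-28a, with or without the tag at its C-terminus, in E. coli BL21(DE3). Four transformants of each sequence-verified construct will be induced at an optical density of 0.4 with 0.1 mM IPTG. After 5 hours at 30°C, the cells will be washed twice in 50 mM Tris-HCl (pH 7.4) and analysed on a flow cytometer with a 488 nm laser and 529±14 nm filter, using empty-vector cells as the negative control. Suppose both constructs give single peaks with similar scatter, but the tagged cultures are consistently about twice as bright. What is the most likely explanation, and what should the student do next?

Cellular fluorescence works as a measure of protein yield when the cells are comparable and each mature molecule gives about the same signal. Single peaks with similar scatter argue against differences in cell size, clumping or the fraction of cells induced, so the main question is whether the tag changes the light collected per molecule.

One possibility is a spectral shift relative to the fixed filter. However, the YFP chromophore is buried inside a rigid barrel, while the C-terminus is exposed and routinely tolerates fusions. The 515–543 nm window already covers the emission peak near 527 nm, so a shift could scarcely double the light collected.

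The method also owes much to GFP variants that are fairly insensitive to their surroundings, whereas many YFPs are quenched by acid and chloride. The wash contains roughly 40 mM chloride, but both constructs have the same chromophore pocket and receive the same buffer at pH 7.4. A short external peptide would have to change chloride binding or cytoplasmic pH substantially to produce a twofold difference, which is unlikely.

Finally, fluorescence is most informative about solubility when the protein is prone to misfolding. YFP often folds reasonably well at 30°C, and its aggregates can retain some fluorescence. The gain could therefore reflect greater synthesis or slower degradation as well as better folding. This leaves the mechanism open, although it is unlikely that a solubility tag would put all the extra signal into aggregates.

The most likely explanation is that tagged cells contain roughly twice as much folded, mature YFP. The student should next lyse equal amounts of cells and compare total, soluble and insoluble fractions by SDS-PAGE or anti-His blotting. More total YFP would indicate greater accumulation, while a shift from pellet to supernatant would indicate improved solubility. If a small nickel purification confirms a higher yield per culture volume, the tag is worth using.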